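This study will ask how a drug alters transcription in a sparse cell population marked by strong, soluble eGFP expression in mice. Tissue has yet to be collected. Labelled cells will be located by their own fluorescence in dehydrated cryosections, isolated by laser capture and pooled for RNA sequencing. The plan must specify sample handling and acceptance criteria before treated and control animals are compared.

**Rationale.** Tissue will be sucrose-treated and left unfixed, subject to a qualifying run. Aldehydes ordinarily compromise RNA recovery and quality, and untreated frozen tissue is apt to fluoresce poorly. With the preparation below, bright cortical microglia in CX3CR1-eGFP mice remain distinguishable after dehydration, and section RNA integrity number (RIN) exceeds 8 despite the overnight step. One specimen will establish whether this carries over to our cells.

**Collection.** Solutions will be RNase-free. Each mouse will be perfused with 20 ml of phosphate-buffered saline (PBS) and then with 20 ml of 20% sucrose in PBS. Tissue will be refrigerated overnight in 30% sucrose in PBS, frozen in isopentane at −40 °C and banked at −80 °C for one day to six months.

**Slides.** Sections will be cut 8 µm thick at −25 °C and held at −80 °C for no longer than two days. Slides will pass immediately from the freezer into successive one-minute baths of 70%, 95%, 100% and 100% ethanol. Two xylene baths of five minutes each and a minimum of one hour under vacuum will follow.

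**Qualification.** Before any cohort animal is collected, the first specimen will complete this entire sequence. We will count identifiable cells at 20× and determine RIN from the sections. Visibility in wet sections will not count, since capture takes place on dry ones.

**Capture and comparison.** Bright cells will be collected at controlled humidity within three hours of leaving the vacuum. Caps will be cleared of adhering tissue, and cells lysed at the close of each session. Approximately 400 cells per mouse will form one ultra-low-input library, with the mouse as the unit of replication for differential expression.

**Decision.** Visible cells with a low RIN will prompt a review of RNA handling. Only failure to see the cells will prompt a trial of light fixation. Clear cells with a RIN of approximately 8 or greater will release the cohort for unfixed collection.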